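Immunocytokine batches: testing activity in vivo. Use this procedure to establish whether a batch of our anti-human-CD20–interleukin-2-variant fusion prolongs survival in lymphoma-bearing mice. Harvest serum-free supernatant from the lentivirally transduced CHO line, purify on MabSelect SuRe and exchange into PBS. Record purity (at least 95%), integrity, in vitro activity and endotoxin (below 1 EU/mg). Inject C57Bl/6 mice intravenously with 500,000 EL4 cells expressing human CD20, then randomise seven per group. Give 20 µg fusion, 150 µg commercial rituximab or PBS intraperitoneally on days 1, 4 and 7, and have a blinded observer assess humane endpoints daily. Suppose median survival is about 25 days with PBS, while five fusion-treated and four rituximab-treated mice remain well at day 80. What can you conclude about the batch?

Let's start with the size of the effect. Our PBS mice have a median survival of about 25 days, while five of seven fusion-treated mice are well at more than three times that. The PBS arm shows that the tumour challenge was lethal, and rituximab shows that the model responds to treatment. If all seven controls reached endpoint, five survivors against none gives a two-sided Fisher p of about 0.02.

Now, could something carried through purification be protecting the mice? Endotoxin can stimulate antitumour immunity, but 20 µg at below 1 EU/mg gives us under 0.02 EU per injection. That is roughly two picograms, orders of magnitude below antitumour doses. At 95% purity, we also have at most about 1 µg of other protein per dose. After serum-free culture, Protein A capture and buffer exchange, that is probably product fragments or aggregates with traces of CHO protein. It would need extraordinary potency to control an aggressive lymphoma in most animals, so the fusion, with its activity checked in vitro, is much the likelier cause.

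We can therefore conclude that this batch is active in vivo and substantially prolongs survival in this early-treatment EL4-human-CD20 model. We report 71% survival at day 80, median not reached, with the log-rank comparison against PBS. Five survivors against rituximab's four establishes neither superiority nor equivalence, although the fusion achieved its result with 7.5-fold less protein. Measuring how much benefit depends on CD20 targeting would take an untargeted fusion control, but we don't need that to pass this batch.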